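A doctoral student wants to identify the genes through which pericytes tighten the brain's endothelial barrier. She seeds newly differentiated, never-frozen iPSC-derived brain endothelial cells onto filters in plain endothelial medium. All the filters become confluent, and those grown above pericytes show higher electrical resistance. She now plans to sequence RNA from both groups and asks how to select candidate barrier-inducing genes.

**1. Why might her gene list mislead?**

Replating without ROCK inhibitor can halve monoculture resistance, and pericytes repair that deficit. Her candidates could reflect recovery from plating stress.

**2. What should she do before sequencing?**

She should seed one cell pool with and without 10 µM Y-27632, although it is fresh, change the medium at 24 hours, and then grow each set with and without pericytes.

**3. Which outcome justifies seeking induction genes?**

Pericytes must raise resistance above a high, stable, inhibitor-treated monoculture. Evidence across lines is limited, so her own comparison decides.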